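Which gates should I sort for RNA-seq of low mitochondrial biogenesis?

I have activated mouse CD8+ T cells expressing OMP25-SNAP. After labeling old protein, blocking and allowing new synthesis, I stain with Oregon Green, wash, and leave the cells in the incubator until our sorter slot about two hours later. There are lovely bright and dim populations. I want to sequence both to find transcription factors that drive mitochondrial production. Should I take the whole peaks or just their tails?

Change the timing before choosing gates, because your present sort is likely to separate cells by turnover. Nearly all of these cells label initially. At 37°C, a subset then loses Oregon Green through autophagy and forms a dim peak by about two hours. Your gene list could attribute differences in clearance to biogenesis.

Finish labeling (5 µM, 30 minutes, 37°C) just before your slot. Wash two or three times in cold buffer, spinning for five minutes at 4°C, and sort immediately with the sample chilled. Check that the signal clearly exceeds tag-negative and freshly blocked controls, then draw high and low gates within one division. That is your closest approximation to synthesis, though earlier turnover still contributes.

Before paying for libraries, return aliquots to 37°C with 20 nM bafilomycin A or vehicle and read at 30, 60 and 120 minutes. Subtract time-matched tag-negative medians and divide by the corrected starting value to get retention. If the dim peak develops only with warming and shrinks with bafilomycin, it reflects clearance.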